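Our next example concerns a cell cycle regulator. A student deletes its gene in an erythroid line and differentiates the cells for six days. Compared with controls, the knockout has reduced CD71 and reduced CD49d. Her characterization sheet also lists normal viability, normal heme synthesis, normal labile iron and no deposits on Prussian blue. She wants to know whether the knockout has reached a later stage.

Ask whether anything has uncoupled the markers from maturation. In cells short of heme and loaded with iron, both can decline while the nuclei stay immature, and we would turn to morphology and metabolic rescue. Her measurements show normal heme production and no iron loading, so that cause is absent.

She should use ordinary flow staging, drawing gates on the control, applying them unchanged to the knockout, and comparing replicate cultures. Her result supports a later stage on day 6, and she can report it that way.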